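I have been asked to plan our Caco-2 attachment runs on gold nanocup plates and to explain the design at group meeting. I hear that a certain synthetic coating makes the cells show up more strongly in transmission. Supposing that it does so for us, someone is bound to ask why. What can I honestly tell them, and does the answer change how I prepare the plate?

The coating is polyethyleneimine (PEI), and I can describe the effect more firmly than its cause. With coatings at 100 µg/mL, Caco-2 cells stick better and produce a larger nanocup signal on PEI than on poly-L-lysine, collagen IV or untreated gold. The attachment advantage persists for at least two days.

The sensor only responds close to its surface, so the extra signal probably comes from more cell material lying near the gold. That link is unproven. As for why more cells stick, the polymer's positive charge might draw them in, or it might help the surface wet. I'll present both as possibilities, and a larger signal won't tell me which is right.

Neither explanation changes my preparation. I'll leave 50 µL of 100 µg/mL PEI in each well for two hours at 37°C, remove the toxic free polymer with two sterile water washes, and plate 20,000 cells, since 10,000 read sparsely. Findings vary from lab to lab, so I'll put bare wells alongside and continue with PEI if it gives more signal and coverage without hurting viability.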